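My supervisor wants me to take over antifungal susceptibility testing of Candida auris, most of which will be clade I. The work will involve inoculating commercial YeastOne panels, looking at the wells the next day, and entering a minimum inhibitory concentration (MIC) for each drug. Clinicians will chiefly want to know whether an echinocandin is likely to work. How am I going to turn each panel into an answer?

Ordinarily I'd take the first purple or blue well and call a fully pink row resistant. With caspofungin, that mislabels roughly one clade I FKS1 wild type in three. Some fully pink rows do belong to mutants, so I need a way to separate them.

If caspofungin never changes color, I'll look at the amount of growth and choose the lowest concentration that brings it down by about half from the drug-free well. I'll note that this is an off-label judgment. Anidulafungin and micafungin stay on color for every isolate, and a value over 0.25 mg/L for either means a possible mutant.

With a growth MIC at or below 0.5 mg/L and neither drug flagged, the pink is probably an artifact and I'll enter the growth value. With undiminished growth and high companion MICs, I'll keep the resistant call.

I can't assume these rules hold in every laboratory or clade. I'll test them with two blinded readers on sequenced isolates, and refer all-pink results for confirmation until that check passes.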